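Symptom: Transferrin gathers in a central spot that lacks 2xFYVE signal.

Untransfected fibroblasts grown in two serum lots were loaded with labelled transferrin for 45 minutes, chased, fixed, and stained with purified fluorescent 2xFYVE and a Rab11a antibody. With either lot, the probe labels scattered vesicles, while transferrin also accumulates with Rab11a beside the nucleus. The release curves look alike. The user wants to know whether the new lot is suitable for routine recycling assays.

This pattern arises as transferrin passes from PI3P-rich early endosomes to the pericentriolar Rab11a compartment, which normally shows little 2xFYVE labelling. A central spot with transferrin and Rab11a but little probe is therefore expected.

PI3P probes cause trouble when living cells express them. They can then sequester the lipid and disperse Rab11a, as Vps34 inhibitors do, while leaving transferrin release normal. In those experiments, neither a normal curve nor a dim signal proves that the compartment survives. Here, however, the probe was applied after fixation, when traffic had already stopped. It cannot have altered recycling, and the ordinary comparison is appropriate.

1. Confirm that both cultures had similar densities and the same loading, chase and imaging conditions. Check that the transferrin signal is unsaturated.
2. Outline whole cells and measure their integrated transferrin fluorescence at each chase time. Subtract the background measured in cells given no labelled transferrin.
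3. For each serum lot, divide the mean corrected signal at each time by the mean at the start of the chase. This gives the fraction retained, and one minus that value is the fraction released.
4. Plot retention against time and read off the time at which half the signal remains. Compare the starting signals too, because normalisation hides differences in loading.
5. Repeat with independently prepared cultures, treating each preparation as one replicate. Calculate the difference between lots and its confidence interval.
6. Accept the new lot if loading and release agree within the tolerance your laboratory normally sets for this assay.

The probe-negative spot needs no corrective action, and this question does not call for an expression series or an inhibitor experiment. If the replicates bear out the similar curves, record the lot number and put the new serum into use.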